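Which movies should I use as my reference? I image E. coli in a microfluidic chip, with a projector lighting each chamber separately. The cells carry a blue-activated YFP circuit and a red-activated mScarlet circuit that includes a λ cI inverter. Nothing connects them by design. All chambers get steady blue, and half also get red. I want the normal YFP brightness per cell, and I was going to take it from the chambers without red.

Those chambers may read low. With mScarlet off, the inverter makes the most cI, which can suppress even a circuit with no designed cI target. Reasoning from reporter burden would wrongly mark these cells as undisturbed.

Label each chamber by expected cI level. Once the signals settle, divide background-corrected YFP with red by YFP without red. A ratio above one suggests suppression. Then image cells carrying the red sensor without its inverter. If the dependence disappears, the inverter is implicated. The evidence is narrow, so check this before choosing a reference.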